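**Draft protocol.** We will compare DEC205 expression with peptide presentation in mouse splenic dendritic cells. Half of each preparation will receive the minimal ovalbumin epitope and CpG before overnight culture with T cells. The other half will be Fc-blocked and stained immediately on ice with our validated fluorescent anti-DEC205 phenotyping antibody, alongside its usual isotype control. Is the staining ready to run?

**Comments.** An antibody, an epitope and an adjuvant in one protocol prompt the question of what is joined to what. Additions can change a protein's interactions, as when a mutant kinase is active with one purification tag and barely active with another. Tethered to anti-DEC205, this epitope and CpG each bind dendritic cells, giving false receptor signal that calls for competition tests.

That requires a physical link to the antibody. Here there is none, and the stained cells never even meet either substance. Proceed as drafted.

1. Divide the cells, and Fc-block the staining half.
2. Stain at the established antibody dilution.
3. Wash, acquire, and read DEC205 expression against the usual control.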